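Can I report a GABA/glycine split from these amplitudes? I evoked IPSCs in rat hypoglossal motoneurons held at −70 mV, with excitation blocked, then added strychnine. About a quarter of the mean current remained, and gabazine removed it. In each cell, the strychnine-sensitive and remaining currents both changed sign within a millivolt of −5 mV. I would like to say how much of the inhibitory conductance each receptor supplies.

Your two components reverse at the same voltage, so yes. Amplitudes mislead when GABA-A and glycine currents reverse apart, sometimes by 10–15 mV, because a nearby holding potential then shrinks one disproportionately. That calls for slope conductances from separate current-voltage curves. Labs disagree about such gaps, so check each new preparation as you did this one.

Here both currents have about 65 mV of driving force, which cancels. Divide the mean current in strychnine by the control mean for each cell. GABA-A receptors supply about a quarter of the measured conductance.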